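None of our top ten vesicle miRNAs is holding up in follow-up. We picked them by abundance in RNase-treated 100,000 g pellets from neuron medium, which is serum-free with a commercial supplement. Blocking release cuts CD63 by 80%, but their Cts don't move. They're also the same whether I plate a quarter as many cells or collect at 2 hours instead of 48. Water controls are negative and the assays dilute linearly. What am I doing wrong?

You're most likely measuring miRNAs from the supplement, since the signal ignores cell number, time and release. Serum-free supplements can carry miRNAs in animal-derived ingredients such as albumin and catalase, and bound protein can protect them from RNase.

- To confirm, take complete medium that has never seen cells through the whole prep, alongside basal medium. Matching Cts from complete medium alone implicate the supplement. If both are positive, test an extraction blank, since water controls miss kit contamination.
- For new collections, wash the neurons and omit the offending supplement for 6 to 24 hours, checking viability. If they suffer, reduce it and use immunocapture.
- Sequence medium blanks from the same lot, then pick candidates by enrichment over blank and response to release blockade. Neuronal miR-124 is a useful positive control.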